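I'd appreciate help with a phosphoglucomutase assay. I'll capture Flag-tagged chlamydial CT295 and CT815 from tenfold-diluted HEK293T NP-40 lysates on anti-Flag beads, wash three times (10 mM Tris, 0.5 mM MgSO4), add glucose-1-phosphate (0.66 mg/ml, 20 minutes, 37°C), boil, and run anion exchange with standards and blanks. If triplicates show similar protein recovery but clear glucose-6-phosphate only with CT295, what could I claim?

Let's start in the lysate, where we have our tagged protein alongside human phosphoglucomutase. Could the host enzyme ride through on the beads? It is soluble, so dilution and three washes should leave most of it behind, together with host sugars. Any that sticks to the beads or antibody should also appear with CT815. To explain our result, it would have to bind CT295 selectively, which is possible but much less likely than CT295 doing the chemistry.

Next we follow the enzyme through the washes. We keep magnesium present, but lose free glucose-1,6-bisphosphate, which maintains the catalytic serine in its phosphorylated state. An enzyme captured already phosphorylated can still turn over, and glucose-1-phosphate preparations often contain traces of the bisphosphate. A shortage cannot create the CT295 signal, although it could hide activity in a protein that needs more priming. Similar recovery therefore doesn't guarantee that CT815 is equally ready to work.

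Now we follow the substrate, roughly 2–2.5 mM depending on the salt. Glucose-6-phosphate is favoured at equilibrium, stays in solution and should survive brief boiling near neutral pH. Heating won't generate it from glucose-1-phosphate, and our standards and blanks check separation and starting contamination. Could CT815 make product that then disappears? We would need enough contaminating phosphatase to remove nearly all of it from those samples alone, which is unlikely on washed beads. An isomerase would leave most as glucose-6-phosphate, and a dehydrogenase would lack its cofactor.

So we can claim that immunopurified CT295 converts glucose-1-phosphate to glucose-6-phosphate, good evidence that it is a phosphoglucomutase, while comparably recovered CT815 shows no detectable activity under these conditions. This endpoint doesn't give us kinetic constants or show that CT815 can never catalyse the reaction. For stronger claims, we would test a CT295 catalytic-serine mutant and retest CT815 with added glucose-1,6-bisphosphate.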